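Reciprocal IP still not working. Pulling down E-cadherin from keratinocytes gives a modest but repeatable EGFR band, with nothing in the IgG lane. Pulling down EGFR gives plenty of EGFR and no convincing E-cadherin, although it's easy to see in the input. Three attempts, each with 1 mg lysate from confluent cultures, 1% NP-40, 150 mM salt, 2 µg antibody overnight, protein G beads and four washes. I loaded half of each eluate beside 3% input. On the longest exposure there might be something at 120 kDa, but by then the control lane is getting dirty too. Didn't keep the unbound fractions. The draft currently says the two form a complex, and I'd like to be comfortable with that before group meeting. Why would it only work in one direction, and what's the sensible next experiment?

One-way co-IPs are common, and yours doesn't rule out an association. I'd consider three explanations, in this order:

1. Only a small fraction of EGFR is bound to E-cadherin. Your IP then recovers mostly free receptor, leaving the partner near background. Crosslinking helps preserve what little there is.
2. The EGFR antibody misses or disrupts the bound pool. Switch to one against a different region, such as the ectodomain if yours binds the tail.
3. The E-cadherin antibody brings down EGFR through cross-reactivity or incompletely solubilised membrane, which IgG won't control for. Test E-cadherin knockdown cells and lysate cleared at 100,000 g, respectively.

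Next, compare your current and a second EGFR antibody, with and without DSP on intact cells (1 mM for 30 minutes in PBS with calcium, then quench with Tris). Include crosslinked IgG controls, preclear, capture for 2 to 3 hours to reduce background, and load the whole eluate, reduced.

Keep the unbound fractions this time. Substantial leftover EGFR means you could be missing the bound pool, whereas near-complete depletion without E-cadherin suggests a scarce or fragile association. If it's still negative, reprobe with an antibody to a distant E-cadherin epitope, since yours might see the input yet miss a bound pool that is glycosylated or otherwise modified differently. Failing that, try proximity ligation with a knockdown control.

For group meeting, write "EGFR co-immunoprecipitates with E-cadherin" and say that the reciprocal was inconclusive. Save "form a complex" until you have the knockdown control and one independent confirmation.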